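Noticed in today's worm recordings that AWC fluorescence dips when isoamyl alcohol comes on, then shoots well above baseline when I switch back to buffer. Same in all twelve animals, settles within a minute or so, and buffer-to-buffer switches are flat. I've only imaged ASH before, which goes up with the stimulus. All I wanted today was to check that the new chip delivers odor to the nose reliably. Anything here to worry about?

Nothing to worry about, that's textbook AWC. It's an odor-OFF neuron, so calcium falls when isoamyl alcohol arrives and overshoots when it's removed. With the same response in twelve animals, and flat buffer switches ruling out a flow or pressure artifact, your chip is delivering odor reliably.

For the real experiments, keep exposure times and recovery intervals fixed, since the overshoot depends on how long the odor was on. Take your baseline before odor onset rather than during the dip, and record for at least a minute after removal. Save today's average trace as a reference for future chips, and carry on.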